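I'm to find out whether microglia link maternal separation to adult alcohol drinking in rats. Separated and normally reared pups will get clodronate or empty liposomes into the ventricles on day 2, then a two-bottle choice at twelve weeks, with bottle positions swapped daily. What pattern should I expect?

Side preference is the obvious worry, but the daily swap covers it. What bothers me more is that nobody in this experiment gets the stress by itself. If a supposedly neutral treatment disturbs the same cells as the stress, it can supply a second push without which nothing would show.

My controls get anesthesia, an injection and liposomes that microglia engulf. So I might see extra drinking only in separated vehicle rats, even if separation alone does nothing. Clodronate would erase it, and I'd announce a mechanism for something I had helped to cause.

There is limited evidence that empty liposomes change microglia at this age. Any consequence for drinking is conjecture, so I can't predict it, and these four groups can't exclude it. I'll add saline and uninjected groups under both rearing conditions, and compare the separation effect across treatments within each sex. Extra drinking only with empty liposomes would point to the vehicle. If saline rats share it but uninjected rats don't, I'll suspect the procedure. To blame separation alone, I need a similar increase in all three controls.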